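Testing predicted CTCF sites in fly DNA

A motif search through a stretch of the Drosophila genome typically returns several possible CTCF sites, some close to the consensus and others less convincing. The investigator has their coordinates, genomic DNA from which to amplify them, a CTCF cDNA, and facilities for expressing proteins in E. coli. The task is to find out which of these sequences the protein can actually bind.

The usual approach is to purify just the eleven zinc fingers, since they recognise the motif and promise an easier preparation. Its flaw is that this fragment can leave genuine sites unshifted in a gel shift assay, even though whole CTCF binds them. Residues outside the fingers may assist binding, or the fragment may fold less well. Neither the cause nor the frequency of misses is established, so a negative obtained with the fingers is inconclusive. Screen with the whole protein.

Begin by cloning the entire coding sequence as a GST fusion. Fear of degradation is no reason to shorten it, because E. coli can supply enough active protein. Confirm that the purified product is intact, with a calculated mass near 120 kDa, and try cooler induction if it breaks down.

Next, mix 0.2 µg of fusion with a labelled probe of 150–250 bp. A suitable buffer is PBS at pH 7.4 containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Set up controls with GST alone, a known site and an unrelated probe. After 15 minutes at room temperature, separate the complexes on 3.5% native polyacrylamide in TAE for three hours at 4°C and 12 V/cm.

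Call a candidate negative only if it remains unshifted throughout a titration of full-length protein that shifts the known site. A fingers-only fusion is an optional companion, useful for resolving single and double occupancy of neighbouring sites. Match the constructs in molarity, calculating picomoles as nanograms divided by mass in kDa. When only the whole protein shifts a probe and the controls are clean, score it as bound, and mutate the motif if specificity is doubtful.

Finally, test occupancy in cells separately, for example by chromatin immunoprecipitation. A shift establishes only that binding is possible.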